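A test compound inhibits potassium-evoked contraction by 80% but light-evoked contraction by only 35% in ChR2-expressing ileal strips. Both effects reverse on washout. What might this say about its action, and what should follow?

My best bet is that the compound inhibits L-type calcium entry, with two likely reasons for the gap. Bright light may bypass the block, apparently by admitting calcium through ChR2 itself, though this arterial effect needs checking in ileum. Alternatively, high potassium holds channels in the inactivated state favored by drugs such as dihydropyridines, whereas brief light pulses allow recovery. Reversibility argues against damage, and a potassium channel opener would usually show the opposite preference.

I would proceed in this order:

- Record light intensity-response curves with and without 1 µM nifedipine, confirming that it nearly abolishes potassium contraction. If your usual light response partly survives, the 35% may understate the block. Retest at an intensity where nifedipine abolishes contraction, accepting less force.
- Match potassium to that stimulus for duration and force, and compare concentration-response curves in paired strips. Score peak and plateau separately. If the gap disappears, stimulus strength or duration explains it.
- Run nifedipine alongside, from about 1 nM to 1 µM. A similar pattern supports L-type block.
- Repeat with 1 µM atropine, because potassium also releases acetylcholine from enteric nerves and the compound could be blocking that component. Tetrodotoxin alone will not prevent this release.
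- Add calcium cumulatively, about 0.1 to 10 mM, to strips in calcium-free, high-potassium solution. A rightward shift supports inhibition of entry.

To establish voltage dependence, patch clamp isolated myocytes and compare calcium current block from holding potentials of −80 and −50 mV. If the current is unaffected, investigate calcium sensitization, since Rho kinase inhibition also preferentially reduces sustained contraction.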